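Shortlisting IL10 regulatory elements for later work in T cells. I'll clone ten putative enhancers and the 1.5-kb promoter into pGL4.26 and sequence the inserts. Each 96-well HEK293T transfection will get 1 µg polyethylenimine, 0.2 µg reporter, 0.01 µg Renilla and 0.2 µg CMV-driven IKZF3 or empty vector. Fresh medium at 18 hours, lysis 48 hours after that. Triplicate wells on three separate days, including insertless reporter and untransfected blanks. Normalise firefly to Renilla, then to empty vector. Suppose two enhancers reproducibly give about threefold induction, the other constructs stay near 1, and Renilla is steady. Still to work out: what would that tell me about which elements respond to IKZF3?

pGL4.26 places each insert upstream of a minimal promoter, so firefly output reports how strongly that fragment promotes transcription. Renilla corrects for transfection efficiency, and the ratio to empty vector isolates the response to IKZF3.

A general effect of IKZF3 on the backbone or normaliser could mimic induction, but it would also shift the insertless reporter and the other constructs. These stay near 1 and Renilla is steady, so the threefold rise depends on the two inserts.

**Those two enhancers are IKZF3-responsive in this assay and go on the shortlist.** The other eight and the promoter show no response as isolated fragments in HEK293T, although they could still act with T cell cofactors or in native chromatin. The induction could reflect direct binding or an intermediate factor.

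In the T cell work, prioritise the two hits for IKZF3 occupancy, mutation of candidate binding motifs, and CRISPR interference or deletion with endogenous IL10 as the readout.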